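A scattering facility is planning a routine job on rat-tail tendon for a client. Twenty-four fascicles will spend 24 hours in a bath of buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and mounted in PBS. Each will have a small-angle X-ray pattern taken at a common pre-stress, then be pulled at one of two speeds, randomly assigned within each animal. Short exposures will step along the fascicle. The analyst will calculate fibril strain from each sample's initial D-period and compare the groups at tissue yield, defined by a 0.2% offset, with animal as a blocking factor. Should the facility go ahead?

The comparison is between two pulling speeds in tendon that has all received the same treatment. The absence of a buffer-only group would matter if the aim were to measure what methylglyoxal does, since a day of soaking can itself change swelling and stiffness. Here both groups share the soak, rinse and mounting, and randomization within each animal keeps age and native cross-linking from lining up with speed.

Radiation is a more plausible source of bias, because a slow pull may collect more exposures than a fast one. Stepping short exposures along the fascicle spreads that dose over fresh tissue, so accumulated damage is unlikely to pass for a rate effect. Stepping also samples slightly different regions, but variation in resting D-period should mostly add scatter to both groups. The slow group spends longer in PBS during the pull, although that should matter little after 24 hours in buffer, and the established cross-links will not wash out.

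Treatment could shift the resting D-period, and uneven slack could shift the apparent start of loading. Using each sample's own D-period at a common pre-stress deals with both. There is also some risk that cross-linked fascicles will break with little yielding, but a 0.2% offset needs only a small departure from linearity and will probably be reached. If the two groups reach it at different stresses or tissue strains, that is part of the response to speed being measured.

The facility should go ahead as planned. The design supports a fair comparison of how loading rate affects fibril strain at yield in methylglyoxal-treated tendon.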